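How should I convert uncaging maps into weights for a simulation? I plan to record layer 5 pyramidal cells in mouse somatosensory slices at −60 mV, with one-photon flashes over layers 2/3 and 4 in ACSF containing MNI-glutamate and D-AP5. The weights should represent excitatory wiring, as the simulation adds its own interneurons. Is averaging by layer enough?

Before averaging, consider that your stimulus reaches both the cells you want and the cells that restrain them. Whenever the restraint acts faster, part of a pathway can stay silent and be scored as missing.

Here parvalbumin (PV) interneurons spike first and probably stop some presynaptic excitatory cells from firing. Clamping at −60 mV can't recover those spikes. Your weights would be too small, probably more so for layer 4, and the simulation would then apply inhibition a second time.

Since the shortfall differs by layer, one scaling factor won't repair it, and GABA-A blockers make slices epileptiform. Inject Cre-dependent eNpHR3.0 virus into PV-Cre mice 2–4 weeks ahead. Map every cell with and without 593 nm light, running from 7 ms before each flash to 60 ms after it. Then average the silenced maps by layer, and enter those weights as lower bounds.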